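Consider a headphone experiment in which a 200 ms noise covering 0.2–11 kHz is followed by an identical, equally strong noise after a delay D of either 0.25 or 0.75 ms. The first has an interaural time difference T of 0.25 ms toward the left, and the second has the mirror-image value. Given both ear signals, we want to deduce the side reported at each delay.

The left ear receives the copies at −T/2 and D+T/2, and the right at T/2 and D−T/2. Adding copies separated by τ multiplies amplitude by |1+exp(−i2πfτ)| = 2|cos(πfτ)|, with τ = D+T on the left and D−T on the right.

When D = T, the right gain is 2 everywhere. Every level difference favors the lag, so predict right.

At 0.75 ms, the left ear has nulls at 500 and 1500 Hz, and the right has one at 1000 Hz. Reading only 500–750 Hz would suggest right, but alternating differences appear to exert little net pull.

That leaves timing, which is neutral on average. However, cochlear filtering produces deep envelope fluctuations, and each swell arrives first in the lead and lingers in the lag. Momentary timing thus tends to favor the lead during rises.

To emphasize rises, standardize each band's envelope slope over the overlap as z, and weight momentary time differences by the product of both ears' 1/(1+exp(−z)). The overlap now favors left. This mechanism is plausible but unproven, so check predictions against listeners' judgments.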